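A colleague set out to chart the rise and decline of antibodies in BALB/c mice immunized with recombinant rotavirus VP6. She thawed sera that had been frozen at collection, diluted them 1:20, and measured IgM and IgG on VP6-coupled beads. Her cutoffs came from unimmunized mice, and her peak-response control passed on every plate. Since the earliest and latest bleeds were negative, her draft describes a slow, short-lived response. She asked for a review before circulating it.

These readings are produced by secondary antibody binding to mouse antibody on the beads, so anything that blocks access looks like a lack of antibody. Her sera retained complement, which probably does this and can lower signals roughly two- to tenfold. A peak control can remain positive despite that loss, while both ends of the time course drop below the cutoff. Going to 1:80 or 1:160 might recover abundant IgG, but weak IgM could stay hidden.

The evidence is narrow and other laboratories' results are mixed, so she should test this with VP6 before revising the draft.

1. She should divide early, peak, late and negative sera, and heat one undiluted portion at 56°C for 30 minutes. Longer or repeated heating may damage IgM.
2. Both portions should run together at 1:20, 1:40, 1:80 and 1:160, with IgM and IgG measured separately.
3. She should divide heated by unheated median fluorescence. A ratio clearly above that of negatives suggests interference, as does an unheated signal that grows with dilution.
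4. Each isotype, treatment and dilution needs a new cutoff, calculated as the mean plus three standard deviations of about 25 negatives. Heating can raise cutoffs by up to about half, so keeping the originals invites false positives.
5. She should rerun all bleeds under whichever condition best separates weak positives from negatives. Heated serum at 1:20 is the first candidate, but she should drop heating if it brings no improvement or harms the antibodies.
6. Heated signals should decline steadily with dilution, and antigen-free beads should stay near background.
7. To probe the cause, she can add about 4 units of guinea pig complement per 240 µL of diluted, heated sample. Signal should fall toward the unheated value. Reheating should restore IgG, although IgM may not return. Heat may also change epitope accessibility, so complement need not explain the whole gain.

Bleeds that remain negative should be reported as not detected under these conditions.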